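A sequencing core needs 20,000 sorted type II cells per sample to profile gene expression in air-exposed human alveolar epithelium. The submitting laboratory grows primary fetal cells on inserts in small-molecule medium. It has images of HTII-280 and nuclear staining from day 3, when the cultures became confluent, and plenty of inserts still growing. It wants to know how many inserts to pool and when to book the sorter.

Let A be insert area, D total cells per area, f the ratio of HTII-280+ cells to nuclei, and r the sorting recovery. Each insert yields A × D × f × r cells, so a sample needs 20,000 / (A × D × f × r) inserts.

Now consider how f arises. A type I-like sheet closes first, and type II cells accumulate afterward, so day 3 images underestimate the attainable yield. Under medium, f approaches roughly 0.1 during the second week and falls by the end of the third. Early air exposure gives a smaller population, whereas later exposure maintains and matures an established one. Final yield therefore depends on f at the lift.

It follows that the lift belongs at the plateau. Keep cultures submerged for 7–14 days, give them 7–14 days in air, and provisionally book day 21, following a day 14 lift.

Support for these timings is limited, so measure submerged f and D on days 3, 7, 14, and 21. Size the pool using counts and recovery from a finished insert.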